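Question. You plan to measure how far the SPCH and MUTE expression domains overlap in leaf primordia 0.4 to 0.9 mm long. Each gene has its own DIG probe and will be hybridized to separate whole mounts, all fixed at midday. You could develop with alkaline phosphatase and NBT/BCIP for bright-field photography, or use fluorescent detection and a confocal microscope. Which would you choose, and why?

Model answer. An overlap is calculated from edges, and each edge is placed where signal can no longer be seen. Whenever a distribution has a strong core and a sparse fringe, a method can show the core well and lose the fringe, so that the measured edge moves inward.

Here the core is the basal zone of SPCH, and the fringe is any scattered expressing cells nearer the tip. NBT/BCIP can miss those cells, probably because it is less sensitive. The SPCH domain would then look too short and its overlap with MUTE too small, suggesting that the genes occupy more distinct territories than they do. The evidence is limited and the loss doesn't appear in every species, so no correction factor can be applied.

I would choose fluorescence, with tyramide amplification, even though each sample carries only one probe. After the stringency washes, quench endogenous peroxidase and block. Apply mouse anti-DIG, then peroxidase-conjugated goat anti-mouse, and develop with Alexa Fluor 488 tyramide, titrated to leave sense controls blank. Clear for two days in ClearSee with 1% Calcofluor White, and collect confocal stacks from base to tip. Express each positive cell's position as a fraction of primordium length, and compare the two genes in primordia of similar size.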